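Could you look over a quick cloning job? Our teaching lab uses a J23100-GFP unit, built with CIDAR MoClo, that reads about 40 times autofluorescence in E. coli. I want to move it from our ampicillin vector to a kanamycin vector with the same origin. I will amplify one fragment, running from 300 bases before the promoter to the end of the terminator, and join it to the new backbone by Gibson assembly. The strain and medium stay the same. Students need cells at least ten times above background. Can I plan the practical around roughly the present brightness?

Your fragment carries 300 bases of the promoter's existing upstream DNA, so the new assembly junction lies far from where RNA polymerase binds. You can plan on roughly the present brightness.

Moving a short promoter becomes risky when the bases just ahead of it change. Polymerase contacts DNA upstream of the -35 box, and with a minimal promoter such as J23100, that region includes the four-base MoClo scar. Exchanging that scar alone can shift expression more than tenfold, which would call for keeping the old junction or screening random spacers. Your scar and its neighboring sequence travel with the promoter, so there is nothing to insulate. The shared origin should also keep copy number similar.

Go ahead with the Gibson assembly, select on kanamycin, and sequence the insert and both joins. Then grow a few colonies beside the old construct and a nonfluorescent control, as you would for any new plasmid. Even a twofold loss would leave you near 20 times background, comfortably above what the students need.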